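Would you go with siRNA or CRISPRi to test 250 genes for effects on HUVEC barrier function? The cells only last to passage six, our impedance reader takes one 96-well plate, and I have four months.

I'd use siRNA. It works well in HUVECs, whereas CRISPRi transduction and selection would eat into both your passages and your four months.

- Spend the first month optimizing and banking one pooled-donor lot, so every run uses passage three or four.
- Start with pools of four siRNAs at 10 to 25 nM total and RNAiMAX, changing the medium after four to six hours. The next day, seed about 30,000 cells per coated electrode well so that growth differences matter less.
- Follow resistance to 72 to 96 hours after transfection, at about 4 kHz on ECIS, with non-targeting and VE-cadherin controls. A final thrombin challenge at 1 U/ml gives you recovery data from the same wells.
- At about 80 genes per plate, duplicates need seven or eight plates, or four to six weeks at three or four runs a fortnight. Add a third replicate only if they agree poorly.
- Use the remaining time to confirm hits with new individual siRNAs, qPCR and another donor lot.

Pools can rank genes as reproducibly as averaged singles in a quarter of the wells, though not in every system. Try a subset both ways, and keep pools unless singles agree clearly better with another vendor's siRNAs.

Check coverage by high-frequency capacitance or nuclear staining, because cell loss also looks like a leaky barrier. CRISPRi is better saved for confirming a few hits, or for knockdown lasting beyond about five days.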